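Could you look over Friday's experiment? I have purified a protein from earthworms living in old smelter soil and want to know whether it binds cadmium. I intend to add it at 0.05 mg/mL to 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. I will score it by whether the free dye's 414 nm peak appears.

Add 0.1% SDS after the 432 nm complex forms and before the protein. Otherwise your protein may remove cadmium, bind the liberated TPPS and shift its absorbance back toward 432 nm, hiding a true positive. SDS suppresses that dye binding.

Check that cadmium-free dye stays at 414 nm with protein and SDS present, and that EDTA produces this peak in the complete, protein-containing mixture. A missing peak without detergent settles nothing. These conditions are only lightly tested and could unfold your protein, so confirm either answer by calorimetry without dye or SDS.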